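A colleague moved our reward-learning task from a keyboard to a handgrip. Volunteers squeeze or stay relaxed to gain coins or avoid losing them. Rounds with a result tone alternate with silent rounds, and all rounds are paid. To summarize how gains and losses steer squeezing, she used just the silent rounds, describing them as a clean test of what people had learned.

Silent rounds are unlikely to be neutral. Expect them to enlarge measured Pavlovian bias, even if accuracy improves, because responding drops chiefly for loss cues. An increase near 40% is a tentative guide that needs checking with a handgrip. Calculate (go-to-win − go-to-avoid) + (nogo-to-avoid − nogo-to-win) from the accuracies in each kind of round, and compare them with adjustment for round number. Then inspect the four conditions individually. Any increase could come from a weaker sense of control or from more hesitant squeezing, so the write-up should leave both open.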